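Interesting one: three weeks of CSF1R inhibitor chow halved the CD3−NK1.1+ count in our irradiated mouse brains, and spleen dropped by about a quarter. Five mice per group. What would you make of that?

First check whether the cells you lost from brain were NK cells. Microglia and macrophages in diseased nervous tissue can express NK1.1, so depleting them could shrink your gate without any NK loss. This isn't settled and may not hold after irradiation, so backgate both groups onto CD45, plus CX3CR1 or F4/80 if you have them, and see whether the missing cells are CD45-intermediate or otherwise myeloid.

There may also be a real but indirect effect. NK cells aren't generally CSF1R dependent, but they rely on myeloid cells for IL-15 and recruiting chemokines. These inhibitors deplete peripheral macrophages as well as microglia, so reduced survival could explain the spleen, with reduced recruitment adding to the brain loss. If it's PLX3397, inhibition of KIT and FLT3 could also contribute.

I wouldn't call it brain selective yet. With five per group, a half and a quarter may be indistinguishable, and the spleen change could be noise. Compare each mouse's log brain-to-spleen ratio between diets, and check whether T and B cells fell too. Use bead-based counts, since losing microglia distorts percentages of CD45.

Next time, I'd run sham and irradiated mice on both diets, aiming for eight to ten per group, and sample blood and marrow too. Give 3 µg of fluorescent anti-CD45 intravenously three minutes before harvest to exclude circulating cells. Gate out microglia and F4/80+ cells, require NKp46, and add CD49a, CD49b and Eomes, because your gate also includes ILC1s.

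If the NK loss holds up, a matching fall in blood would favor a systemic effect, while selective loss of an irradiation-induced rise in brain would favor local recruitment or retention. Save some brain for Il15, Cxcl10 and Ccl2 qPCR. If you used PLX3397, repeating with the more selective PLX5622 at 1,200 ppm would help address off-target effects.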